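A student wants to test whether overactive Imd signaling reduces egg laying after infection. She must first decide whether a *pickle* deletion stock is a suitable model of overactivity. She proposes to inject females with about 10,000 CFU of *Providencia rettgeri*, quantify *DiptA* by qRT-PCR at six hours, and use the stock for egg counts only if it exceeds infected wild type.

**Why might she reject a suitable stock?**

Pickle loss doesn't increase Diptericins beyond infected wild type under these conditions, so the stock would appear normal.

**What should she measure instead?**

She should rely on *Attacin D*, which exposes the overactivity. Because outcomes differ between laboratories, she should verify that it is elevated in an infected *pirk* mutant.

**When should the egg counts begin?**

If no transcript distinguishes *pirk*, she should first change the time, dose or transcript. If *Attacin D* is high in both mutants, and rescue reverses the deletion's increase, she should start counting regardless of *DiptA*.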